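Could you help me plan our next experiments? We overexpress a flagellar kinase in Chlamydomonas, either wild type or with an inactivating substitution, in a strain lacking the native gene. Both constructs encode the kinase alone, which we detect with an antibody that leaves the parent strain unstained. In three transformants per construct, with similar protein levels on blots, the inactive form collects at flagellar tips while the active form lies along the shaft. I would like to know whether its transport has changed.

The usual approach is to attribute the difference to the mutation and move on to transport. Its flaw appears with fluorescent fusions: a weakly self-associating GFP may hold a mutant wherever it becomes concentrated, while the identically tagged wild type looks normal. Such a comparison needs repeating with an unrelated monomeric tag. Your constructs encode only the kinase, however, and the antibody arrives after fixation. There is no tag to cause retention, so go ahead.

1. Trace intensity from base to tip in each transformant, using identical staining and exposure.
2. Calculate (tip − background)/(shaft − background) from mean intensities. A value near one means no enrichment. Judge the difference between genotypes against the spread between transformants.
3. Co-stain an intraflagellar transport subunit to see whether the machinery also collects at the tip.
4. Follow up with tests of delivery, retention and retrieval, since fixed images cannot separate them.

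You can report that the inactive kinase accumulates at tips when overexpressed. Its behavior at native levels is a separate question.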